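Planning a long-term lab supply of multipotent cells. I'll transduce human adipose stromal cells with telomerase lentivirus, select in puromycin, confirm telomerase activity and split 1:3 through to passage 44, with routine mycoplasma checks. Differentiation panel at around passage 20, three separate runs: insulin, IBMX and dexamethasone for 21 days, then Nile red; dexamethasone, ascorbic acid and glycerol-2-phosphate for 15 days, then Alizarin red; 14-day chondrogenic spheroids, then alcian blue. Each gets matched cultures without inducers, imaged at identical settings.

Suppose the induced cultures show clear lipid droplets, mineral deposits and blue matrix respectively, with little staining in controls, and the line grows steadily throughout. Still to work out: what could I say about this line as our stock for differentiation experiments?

If this stock later failed you despite clean controls, the likeliest cause would be the gap between the passage you tested and the passage you used. Going from passage 20 to 44 at 1:3 adds roughly 38 doublings. Telomerase prevents telomere erosion, but it does not prevent epigenetic drift or selection within a mixed transduced population. A poorly differentiating clone that doubles just 10% faster would gain roughly fourteenfold over that interval. Declining differentiation, particularly adipogenesis, is common in extensively cultured stromal cells, and neither steady growth nor telomerase activity would reveal it.

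Glycerol-2-phosphate can also produce nonspecific mineral that uninduced controls would miss. With convincing results in the other two lineages, that is a smaller concern, and alkaline phosphatase or osteoblast markers would help resolve it.

You could say that the line proliferates through passage 44 and shows trilineage differentiation at around passage 20. I would expect later cultures to differentiate more weakly in at least one lineage, so you cannot treat passages as interchangeable. Bank plenty of vials at or before passage 20, work within a narrow window after thawing, and repeat the panel quantitatively near passages 30 and 44 alongside early cells before extending that window.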